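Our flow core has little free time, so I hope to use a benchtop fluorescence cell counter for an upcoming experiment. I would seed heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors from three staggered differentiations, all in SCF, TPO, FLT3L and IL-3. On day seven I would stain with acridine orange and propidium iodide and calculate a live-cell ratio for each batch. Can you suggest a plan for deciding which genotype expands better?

Each number from your counter is what remains after a week of division and death, and the cytokines influence both. With only SCF and FLT3L, heterozygous KRAS(G13C) iPSC-derived progenitors cycle more and die less than their wild-type partners. When IL-3 is supplied, the mutants finish with the lower yield. Your counter would record that deficit accurately in every batch and never reveal the advantage.

Here is how I would arrange the work.

1. Most importantly, put three media into every batch: SCF/FLT3L, the same with IL-3, and the same with both IL-3 and TPO. Reasonable starting doses are 10 ng/ml for IL-3 and 50 ng/ml for each of the rest.

2. Collect Lin−CD34+CD43+ cells on day 14 of differentiation. Dispense 4,000 per well into 48-well plates, with both genotypes in every medium and spare wells for staining.

3. Harvest after seven days into a small, measured volume, and multiply the live-cell concentration by that volume. If the sample is too dilute for your counter, pool equivalent wells and divide by the number pooled.

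4. Spend your limited flow time on the spare wells. Use EdU with a DNA stain for cycling, and the sub-G0/G1 fraction and Annexin V/7-AAD for death. A live count cannot tell you which process changed.

5. Divide mutant yield by wild-type yield within each batch and medium. Keep all three differentiations, since viability is poorer and scatter greater in SCF/FLT3L.

6. Set the ratios with and without IL-3 side by side. Outcomes vary from lab to lab, and this checks the direction in your cells. A ranking that stays put should be reported as measured, for those conditions.

You should expect a ratio above one in SCF/FLT3L and below one in the other two media. Present those as three separate ratios, and name the medium whenever you say which genotype expands better.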